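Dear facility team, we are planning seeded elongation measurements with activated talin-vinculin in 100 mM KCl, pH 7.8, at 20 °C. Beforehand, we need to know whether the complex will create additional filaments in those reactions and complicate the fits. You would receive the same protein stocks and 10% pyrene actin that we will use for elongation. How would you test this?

Labelling is often a concern, but your two assays share the same labelled actin, so it introduces no mismatch.

Your buffer does combine one roughly cellular condition with others that aren't, which can conceal an activity by removing its normal compensation. Salt suppresses nucleation by this pair in cool, alkaline solution, probably through screening, although it nucleates well in 100 mM KCl at 37 °C and ph 7.0. A negative would therefore mislead anyone extending it to cells.

Your question, however, concerns those very cuvettes. If the buffer suppresses nucleation, then its absence is the correct answer. We will use your conditions unchanged, omit the seeds, and compare actin alone with actin plus each planned concentration of complex. We will record for at least as long as your elongation runs, and send you the curves and maximum slope ratios.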